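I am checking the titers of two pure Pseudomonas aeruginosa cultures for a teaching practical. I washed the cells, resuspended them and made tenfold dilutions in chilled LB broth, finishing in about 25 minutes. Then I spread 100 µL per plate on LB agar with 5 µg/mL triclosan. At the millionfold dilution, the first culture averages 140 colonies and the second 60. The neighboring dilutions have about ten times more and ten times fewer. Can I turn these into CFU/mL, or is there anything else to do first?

Yes, you can calculate the titers in the usual way. Triclosan plates can undercount this species when the cells have first spent about half an hour in phosphate-buffered saline, which leaves them viable but less able to form colonies on that agar. Your cells were washed, resuspended and diluted in LB, so they never had that exposure. Triclosan at this concentration does not by itself measurably reduce recovery. Your dilutions also step down as they should, and chilling will have limited growth during handling.

Use CFU/mL = colonies × dilution factor ÷ plated mL. The first suspension contains 140 × 10⁶ ÷ 0.1, or 1.4 × 10⁹ CFU/mL. The second contains 60 × 10⁶ ÷ 0.1, or 6.0 × 10⁸ CFU/mL. If you resuspended the cells in a different volume from the one you harvested, multiply by resuspension volume ÷ harvested volume to refer back to the original culture.

Report the values with the spread among your replicate plates. You have no reason to change the agar, repeat the plating or apply a recovery correction.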